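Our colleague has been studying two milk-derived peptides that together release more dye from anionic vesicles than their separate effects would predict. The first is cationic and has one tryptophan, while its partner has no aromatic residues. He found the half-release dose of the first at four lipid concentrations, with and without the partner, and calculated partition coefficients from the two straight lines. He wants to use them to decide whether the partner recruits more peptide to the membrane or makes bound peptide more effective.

Measure the first peptide's free concentration, with and without its partner, at the concentrations used for leakage. His lines cannot separate recruitment from effectiveness, since both coefficients come from activity. Such apparent values can run severalfold above fluorescence-derived ones, although the evidence is too limited to predict the gap here or assume that it cancels.

He should repeat the incubations with dye-free vesicles, record stirred emission spectra under 280 nm excitation, and subtract matching blanks. A buffer-only solution of the first peptide, at concentration C, defines a log-normal band of amplitude A₀. Each mixture is fitted with a band of that position and width, giving amplitude A, plus a freely varying bound band. Free peptide is CA/A₀, and loading is x = (P − CA/A₀)/L for total peptide P and lipid L.

Higher loading at matched P and L supports recruitment. More leakage at matched loading, beyond the partner's own contribution, supports greater effectiveness. He should interpolate locally, since partitioning can rise and fall with either concentration. He should also confirm a blue shift, loadings between zero and P/L, and no aggregation by dynamic light scattering.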